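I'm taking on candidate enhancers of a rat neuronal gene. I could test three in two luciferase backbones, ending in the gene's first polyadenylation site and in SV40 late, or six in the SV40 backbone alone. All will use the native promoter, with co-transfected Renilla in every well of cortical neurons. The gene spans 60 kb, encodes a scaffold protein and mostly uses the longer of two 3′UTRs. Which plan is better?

Uneven transfection is the usual fear with neurons, but the Renilla will correct for that. The real difference is that one plan examines every candidate with a downstream step fixed near its maximum. Such a screen finds regulators of the other steps and misses those that would improve the fixed one, however many candidates go through it.

Here that step is forming the 3′ end. The gene's first site is mostly bypassed and may be weak, whereas SV40 captures nearly everything. Six SV40-only tests could thus leave me with false negatives that I couldn't distinguish from true ones.

Certain enhancers boost mature mRNA by making a weak site cleave better, without driving more transcription. That comes from a couple of enhancers in one cell line, so I can't assume that it holds in rat neurons. Still, I want negatives that I can interpret, and I'll take three candidates in both backbones.

The native ending will be about 100 bp, with its flanking processing elements and no SV40 site left behind. Using equimolar DNA, I'll divide each enhancer's fold effect with that ending by its fold effect with SV40. I'll also report the native-ending gain itself, since a falling SV40 signal would inflate the ratio. Reduced read-through would support processing. For any hit, I'll silence the endogenous element and measure isoform proportions as well as total mRNA, in resting and stimulated neurons.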